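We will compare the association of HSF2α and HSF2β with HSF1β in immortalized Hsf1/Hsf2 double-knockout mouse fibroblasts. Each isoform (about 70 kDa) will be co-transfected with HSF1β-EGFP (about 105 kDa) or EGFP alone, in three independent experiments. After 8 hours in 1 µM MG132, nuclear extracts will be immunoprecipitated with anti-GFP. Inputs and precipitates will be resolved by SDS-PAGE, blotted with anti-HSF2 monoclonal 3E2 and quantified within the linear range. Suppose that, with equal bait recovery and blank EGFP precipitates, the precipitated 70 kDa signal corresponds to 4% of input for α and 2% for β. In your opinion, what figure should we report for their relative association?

The recoveries of 4% and 2% indicate that HSF2α associates with HSF1β about twice as efficiently as HSF2β does. Expressing each as a fraction of its own input accounts for differences in nuclear abundance and antibody response between the isoforms. Bait recovery is equal, and the blank EGFP precipitates exclude appreciable binding to the tag or beads.

Because HSF1 and HSF2 are related and the bait is concentrated in the precipitate, one might ask whether 3E2 is detecting HSF1β. However, the fusion runs at about 105 kDa, well clear of the band being measured, and these cells have no endogenous HSF1 to run near 70 kDa. Interference would require both antibody cross-reactivity and a bait fragment of just that size. Nothing suggests either, and equal bait would add similar signal to both lanes.

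The twofold reading holds. Report an α:β ratio of about 2, meaning that β shows 50% of α's co-precipitation with HSF1β under these MG132 conditions, and give the spread of the ratios across the three experiments.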